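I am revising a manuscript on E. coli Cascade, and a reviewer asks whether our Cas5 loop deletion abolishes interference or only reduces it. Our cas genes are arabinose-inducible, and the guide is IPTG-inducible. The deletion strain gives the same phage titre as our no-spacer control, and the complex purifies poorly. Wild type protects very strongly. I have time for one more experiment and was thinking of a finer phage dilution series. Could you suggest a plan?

Spend that experiment on plasmid transformation. Finer dilutions will not recover activity that plaques mask, presumably through repeated infection. A colony depends on plasmid establishment in one cell, so partial defence can show. Poor purification does not prove inactivity either.

Induce deletion, wild-type and no-spacer cultures with 1 mM each of IPTG and arabinose before making them competent. Prepare at least three independent batches. Electroporate separate aliquots with about 10 ng of a compatible empty vector, its protospacer-plus-PAM derivative, or that derivative with a first-position seed mismatch. Select for the incoming plasmid.

Within each batch, calculate I = log10(empty/target colonies per microgram), then subtract the no-spacer value. Wild type should score near 2, and the mismatched plasmid should transform like empty vector throughout.

Answer "reduces" for any reproducible, target-specific drop. Answer "undetectable under these conditions" only if the confidence interval includes zero and excludes about 0.5, a provisional margin. Otherwise, add batches. Support for this assay's greater sensitivity is limited, so include a known weak PAM as a check.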